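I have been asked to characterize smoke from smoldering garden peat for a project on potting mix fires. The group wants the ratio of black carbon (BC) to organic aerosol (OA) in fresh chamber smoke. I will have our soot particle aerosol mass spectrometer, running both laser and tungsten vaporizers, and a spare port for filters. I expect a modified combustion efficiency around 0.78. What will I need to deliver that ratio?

Large carbon clusters can dominate apparent BC in smoldering smoke. With duff or damp, packed pine litter, C₅⁺ and above account for roughly nine tenths of it, and including them puts BC/OA above the thermal-optical value. Counting just C₁⁺–C₄⁺ restores agreement for those fuels. I can't assume garden peat behaves identically, so my main job is to test both sums against filters.

First, I'll collect parallel filters for thermal-optical analysis by NIOSH-870 and correct for adsorbed vapor. My reference ratio will be elemental carbon divided by 1.8 times organic carbon. It approaches zero during smoldering, so even this will do little to separate one peat burn from another.

Second, I'll measure one smoldering sample with the laser on and off, comparing high-resolution C₅⁺ and larger clusters per unit OA. If they survive with the laser off, I'll try refitting the peaks or subtracting the laser-off signal, scaled to laser-on OA. Resolved peaks that need the laser would suggest charring or real refractory material.

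Third, I'll calculate laser-on BC/OA twice, once with every cluster and once with C₁⁺–C₄⁺ at m/z 12, 24, 36 and 48, and set both beside the reference. A match would support the ratio without proving that absolute BC mass is right.

Why does the excess appear at all? The leading explanation is that the 1064 nm laser chars organic material, which then registers as BC. Plain interference, such as C₂H₄O₂⁺ overlapping C₅⁺ at m/z 60, remains possible too. I don't have to settle that to choose a sum.

If our usual total matches the filters, I'll keep it. If only the short sum matches, I'll stop at C₄⁺. If both miss, the group gets the filter value.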